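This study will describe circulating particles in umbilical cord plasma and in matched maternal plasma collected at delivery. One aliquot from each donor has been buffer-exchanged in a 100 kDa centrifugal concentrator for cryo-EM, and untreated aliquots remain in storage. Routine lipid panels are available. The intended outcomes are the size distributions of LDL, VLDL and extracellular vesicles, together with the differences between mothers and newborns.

We will obtain LDL sizes by NMR of untreated aliquots and restrict the concentrator samples to VLDL detection. Buffer exchange at 100 kDa leaves immunoglobulins, fibrinogen and residual albumin, whose superimposed images conceal LDL more than VLDL. A histogram of all visible particles would be shifted toward large diameters, and differing protein backgrounds could mimic a difference between mothers and newborns.

**Preparation.** VLDL and vesicle sizes will come from further aliquots separated on a 35 nm size exclusion column. These cleaner fractions are depleted of HDL and LDL and will contribute to no LDL outcome.

**Acquisition.** Pilot direct-detector movies will be recorded with 0.55 nm pixels, a defocus of −5 µm and approximately 32 electrons/Å², then aligned and inspected for resolved bilayers.

**Acceptance.** Concentrator grids will qualify when thin vitreous ice contains recognizable VLDL, defined as solid spheres of about 30–80 nm lacking a bilayer. A granular background is expected. Neither distinct LDL nor vesicles will be required, since vesicles should be sporadic and near 50 nm. Objects of 18–25 nm will be recorded only as putative LDL. Pilot counts will determine frequency thresholds and image numbers separately for cord and maternal samples.

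**Measurement.** Automated detection will cover visible classes only. Vesicle segmentation will be trained on bilayers, supplemented with liposome images, because models of whole particles overlook underrepresented large vesicles. A Hough circle transform will supply diameters, as it accepts partial rings and excludes carbon edges.

**Validation.** Predictions will be compared with manual annotations within each preparation, because performance on clean fractions may not transfer. Masking will be assessed by adding the same quantity of purified LDL to buffer and to each type of retentate.

**Limitations.** Support for masking is qualitative and rests on pooled healthy plasma under one imaging setup, so no correction factor will be applied. Adhesion to carbon prevents us from reporting counts as concentrations, and vesicles exceeding 200 nm will be flagged for possible flattening.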